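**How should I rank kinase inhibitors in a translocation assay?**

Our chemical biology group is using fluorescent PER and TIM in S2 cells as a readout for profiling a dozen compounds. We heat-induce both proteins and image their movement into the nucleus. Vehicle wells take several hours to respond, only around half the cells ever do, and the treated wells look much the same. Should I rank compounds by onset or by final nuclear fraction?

Record both, but first find out what limits your vehicle wells. PER rides into the nucleus with TIM, which depends on importin α1. Some S2 sublines apparently make too little, and a compound that alters phosphorylation could then look inactive because transport remains the slow step. Support for this shortage is modest, so check your own cells.

Run an importin α1 immunoblot, and cotransfect your reporters with either empty vector or a constant dose of constitutive importin α1. Use the full-length protein, since versions lacking the importin-β-binding domain grip TIM but import poorly. After about two days, induce at 37°C for 30 minutes and sample at 0, 1, 2, 3, 4, 6 and 8 hours. Blindly classify at least 100 cells per condition as cytoplasmic, uniform or nuclear.

If entry becomes earlier or more complete, repeat the panel with importin in that same subline. Retain unsupplemented wells too, as surplus importin might obscure weak inhibition. Before calling any hit a clock modulator, test it in pacemaker neurons, because importin supply does not seem to set period in flies.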